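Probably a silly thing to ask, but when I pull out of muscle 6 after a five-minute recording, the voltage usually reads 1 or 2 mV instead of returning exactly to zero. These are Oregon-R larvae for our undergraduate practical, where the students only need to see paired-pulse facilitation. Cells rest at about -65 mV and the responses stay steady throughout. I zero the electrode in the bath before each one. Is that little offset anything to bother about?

No, that's nothing to bother about. A drift of 1 or 2 mV over five minutes is normal with sharp electrodes, and usually comes from a small change in tip potential after the electrode has been inside a cell, or slight drift at the silver wires.

It won't affect your demonstration, because each response is measured from its own baseline, so a slow offset drops out of both the amplitudes and the paired-pulse ratio. It only makes the resting potential uncertain by a millivolt or two, and cells at -65 mV with steady responses are healthy.

Keep zeroing in the bath before each cell, and have the students note the reading when they pull out. If it ever starts exceeding about 5 mV, try a fresh electrode, then rechloride the wires if the drift persists.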